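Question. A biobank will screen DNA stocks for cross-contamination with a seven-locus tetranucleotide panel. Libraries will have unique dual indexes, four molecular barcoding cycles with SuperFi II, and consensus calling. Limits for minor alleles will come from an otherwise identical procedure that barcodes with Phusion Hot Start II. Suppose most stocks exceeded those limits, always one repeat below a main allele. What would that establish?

Model answer. Index hopping comes to mind first, but unique dual indexes allow hopped reads to be discarded.

The weakness is that the limits belong to a different reagent. A limit reflects the errors of the process used to set it, and a substitute that excels at avoiding one error may commit another more often. Here the error is stutter, which typically shortens an allele by one repeat. An increase would be read as a second donor, and clean stocks might be discarded. True contaminants should also bring alleles at other positions.

The result would therefore not establish contamination. SuperFi II produces roughly twice Phusion's stutter on this panel, an unexplained difference between two proofreaders with DNA-binding domains. The barcoding enzyme can influence even raw reads more than the adapter enzyme does, and consensus cuts both rates about threefold without equalising them. The biobank should run known single-source DNAs through the new procedure, divide one-repeat-short consensus reads by all assigned consensus reads at each locus, and derive fresh limits before judging any stock. It should repeat this whenever the enzyme or lot changes.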